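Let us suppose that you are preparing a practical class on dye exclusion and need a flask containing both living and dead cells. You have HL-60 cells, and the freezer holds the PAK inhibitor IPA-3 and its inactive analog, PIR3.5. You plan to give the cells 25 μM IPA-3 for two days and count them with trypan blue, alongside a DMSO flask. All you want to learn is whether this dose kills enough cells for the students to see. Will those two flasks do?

Compare the IPA-3 flask directly with the DMSO flask, at matched solvent concentration. Trouble arises when people use PIR3.5 to judge whether killing goes through PAK. At 20 μM for 48 hours, that supposedly inactive compound can kill about nine in ten HL-60 cells, far more than IPA-3 does, so it cannot then serve as background. But notice our question. We are asking only whether a dose kills, and a vehicle control answers that whatever the mechanism. Leave the analog in the freezer, set up your two flasks and count.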